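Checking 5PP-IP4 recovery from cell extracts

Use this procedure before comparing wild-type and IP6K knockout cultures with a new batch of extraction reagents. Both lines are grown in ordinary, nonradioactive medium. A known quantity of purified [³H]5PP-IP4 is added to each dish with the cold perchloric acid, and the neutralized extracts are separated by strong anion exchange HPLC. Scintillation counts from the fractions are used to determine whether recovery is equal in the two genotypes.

When cells are labeled with [³H]inositol, this peak can be mostly IP6K-dependent yet retain an unidentified remnant in knockouts, while the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak rises and needs separate integration. These cultures are unlabeled, so their own compounds contribute no counts. Calculate recovery in the normal way.

1. Count an aliquot of the tracer under matching salt and scintillant conditions, because counting efficiency affects the comparison.
2. Inject the tracer alone to establish its retention time and integration window.
3. Sum that entire window in each extract and subtract counter background. No cellular remnant needs subtracting, because all the radioactivity came from the spike.
4. Divide by the fraction of the extract injected, so that the result represents the whole dish.
5. Divide by the counts added and multiply by 100 to obtain percentage recovery.
6. Compare at least three dishes per genotype to distinguish a consistent difference from handling variation. If recovery is poor, look for earlier radioactive peaks, which would suggest that the tracer was hydrolyzed.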